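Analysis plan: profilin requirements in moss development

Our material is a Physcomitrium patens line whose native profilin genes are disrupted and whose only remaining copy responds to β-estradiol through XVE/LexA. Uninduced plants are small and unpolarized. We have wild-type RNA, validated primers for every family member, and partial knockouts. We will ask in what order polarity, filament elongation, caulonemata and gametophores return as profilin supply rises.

Doses. We will test 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM, plus 1 µM. Every transition could occur below 1 nM, only twofold apart, so tenfold spacing could produce false ties. This range rests on one construct for another gene, and we will recentre in twofold steps if necessary.

Upper limit. No plateau or failed rescue will be reported before the 1 µM plate is assessed. If it exceeds 5 nM in expression or rescue, we will titrate between 1 nM and 1 µM.

Primary outcome. Processes will be ranked by the lowest dose restoring them. We will score filament traits at five days, then gametophores at four weeks on ammonium-free medium at unchanged doses. Solvent controls must revert to the null phenotype, and wild type must be unaffected.

Supporting evidence. The fraction restored will equal transgene transcript abundance divided by summed wild-type profilin transcript abundance. It will not define thresholds, because low doses may be unresolvable and its maximum may fall below one. Partial knockouts will provide a check on the order.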